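A solid used only for handling can bind molecules through sheer numbers of weak contacts.

When researchers load RNA into vesicles held on beads, some RNA sticks directly to the beads and survives washing. Measuring the beads then overstates the cargo, and treated and untreated samples look misleadingly alike.

When fish mucus is collected on cotton and spun out, antibody readings fall, probably because some protein stays on the fibers. Measuring the liquid then understates what the fish produced. Both supports appear to take a share.

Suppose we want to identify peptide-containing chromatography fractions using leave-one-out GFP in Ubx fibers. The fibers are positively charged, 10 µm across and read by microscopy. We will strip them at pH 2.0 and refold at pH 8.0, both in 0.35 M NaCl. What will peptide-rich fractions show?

| Case | Solid | Molecule held | Reading |
|---|---|---|---|
| Vesicles | Beads | RNA | High |
| Mucus | Cotton | Antibody | Low |
| Sensor | Ubx | Stripped GFP | Low |

As with mucus, the reading depends on molecules remaining available. Rich fractions will look empty and could be thrown away.

The probable cause is that negative residues around GFP's vacated pocket bind positive Ubx and close off the site. Unlike cotton, this scaffold is fused to the molecule, so change the buffers. Include 1.0–1.25 M NaCl while stripping and while refolding, before adding any fraction. Remember both limits: 0.5 M leaves the sensor unresponsive, and 1.5 M leaves the background high.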